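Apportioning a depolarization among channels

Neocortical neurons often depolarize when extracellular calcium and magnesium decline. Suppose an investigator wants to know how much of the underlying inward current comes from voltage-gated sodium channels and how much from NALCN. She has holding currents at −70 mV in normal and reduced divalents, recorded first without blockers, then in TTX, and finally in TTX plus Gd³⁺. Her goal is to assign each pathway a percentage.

The percentages are meaningful only if each subtraction isolates its channel. Reducing divalents can recruit a voltage-dependent outward current alongside NALCN, and Gd³⁺ blocks both. Their sum at rest may understate NALCN by up to about threefold, however many cells are averaged. NALCN is better estimated near −100 mV, where the opposing current appears minimal.

1. Include 1 µM TTX to exclude sodium channel window current.
2. Hold at −70 mV and deliver 50 ms steps from −100 to −50 mV, spaced by 10 mV, without leak subtraction. Average each step's last 5 ms.
3. Record with Ca²⁺ and Mg²⁺ at 1.1 mM each and at 0.2 mM each. Repeat both in 10 µM Gd³⁺.
4. For every cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Look for reversal far below 0 mV or a transient outward component at −60 to −50 mV. Either indicates contamination. A straight line projecting to zero near 0 mV justifies the direct resting measurement.
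6. Taking NALCN's reversal as 0 mV, confirm that D(V)/V flattens at the negative end. If it does not, try more negative steps and regard the share as undetermined.
7. Scale by driving force: ΔI(−70) = 0.7 × D(−100). Use this for the percentages, and report the measured D(−70) beside it.

The resulting share is approximate and is not a maximum. Scaling treats NALCN as ohmic, yet in cell lines it can lose conductance on hyperpolarization, enough to make this estimate nearly three times too small. Inward current that decays during a step is a warning, although a steady trace does not prove constant conductance. Conversely, other Gd³⁺ targets may inflate the share, so firm attribution needs knockdown or knockout.

The outward current is unidentified and was inferred in a single preparation. Step 5 should therefore be performed in each new setting, even with a Cs⁺ internal.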